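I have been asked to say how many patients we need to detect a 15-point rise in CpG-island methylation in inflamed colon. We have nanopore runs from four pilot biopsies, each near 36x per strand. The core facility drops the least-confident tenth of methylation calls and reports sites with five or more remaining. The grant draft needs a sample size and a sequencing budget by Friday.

Power depends on how many calls each target keeps. I could enter 90% of mean depth, but that assumes rejections fall evenly. Some sites seem ambiguous in almost every read, so roughly a tenth of island sites could vanish even at this depth.

I'll hold one threshold across the genome and tabulate total calls N and passing calls V, keeping strands separate as the final analysis will. Filter dropout is count(N ≥ 5 and V < 5) divided by all island sites. Sites with N < 5 get their own tally, and I'll repeat both counts by GC content and promoter class.

Then I'll simulate power using the observed V at our targets, lost sites included, along with variation between patients. I'll rerun it without survivors whose (N − V)/N exceeds 0.10, since they may be less reliable.

My baseline needs checking too. Losses appear to favor unmethylated sites, exactly where we hope to see gains. That evidence is limited, so I'll ask for bisulfite data. I won't budget extra flow cells as the remedy, because depth may rescue few sites.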